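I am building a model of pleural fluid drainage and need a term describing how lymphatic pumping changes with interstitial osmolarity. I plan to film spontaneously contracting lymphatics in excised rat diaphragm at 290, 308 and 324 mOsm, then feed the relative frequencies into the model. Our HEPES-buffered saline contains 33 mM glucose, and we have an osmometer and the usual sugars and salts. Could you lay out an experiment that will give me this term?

The usual approach is to swap glucose for a supposedly inert osmolyte such as sorbitol and vary its concentration. But sorbitol slows rat diaphragm lymphatics dose-dependently even at constant osmolarity. Replace all your glucose with it and you should expect to lose about half the frequency within 10 minutes. Your model would mistake that for an osmotic response. Removing NaCl to reach 290 mOsm also fails, because it nearly stops these vessels. Use mannitol, with glucose and salts fixed.

1. Prepare a base containing 119 mM NaCl, 5 mM KCl, 25 mM HEPES, 2 mM CaCl2, 2 mM MgCl2 and 16.5 mM glucose, at pH 7.4 and 37°C.

2. Settle the glucose level in separate specimens. In mouse popliteal lymphatics, 23 mM lowers frequency relative to 5 mM, and whether 16.5 mM does so in rat diaphragm is unsettled. Compare it with about 5 mM and keep it if the rates agree. If it suppresses contractions, lower it, rebalance osmolarity and revalidate the revised solution against time-matched vessels without mannitol.

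3. Add 1, 16.5 or 33 mM mannitol to the base for 290, 308 or 324 mOsm, and confirm each by osmometer. The 308 mOsm solution is your control.

4. Equilibrate at the chosen glucose level, starting a timer when mannitol first touches the tissue. Replacing half of your 33 mM glucose with mannitol largely preserves frequency for about 20 minutes. Limited bench experience suggests that the rate becomes inconsistent afterward.

5. Record 5 minutes in control solution, then give each specimen one test solution. Leave other specimens in control solution on the same schedule.

6. Divide peak and late frequency by each specimen's baseline, then compare those ratios with the time-matched controls.

Fit your drainage term to the control-adjusted late responses, keep the peaks as a separate transient, and use only data collected within 20 minutes of first mannitol contact.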